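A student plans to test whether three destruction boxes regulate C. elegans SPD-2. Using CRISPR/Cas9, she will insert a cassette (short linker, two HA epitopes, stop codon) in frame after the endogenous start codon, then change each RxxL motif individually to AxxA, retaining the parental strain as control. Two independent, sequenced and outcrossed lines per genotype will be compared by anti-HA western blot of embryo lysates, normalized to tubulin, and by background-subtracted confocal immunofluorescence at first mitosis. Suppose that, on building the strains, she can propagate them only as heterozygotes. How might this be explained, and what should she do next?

Strains that survive only as heterozygotes suggest loss of an essential function, and SPD-2 is required for centriole duplication and centrosome maturation. Because the tagged parental strain is also affected, the cause lies in the shared cassette, not the destruction box substitutions.

Could the HA epitopes be impairing SPD-2? That would require a tagged protein to be made. The cassette ends in a stop codon and sits in frame just after the start codon, so translation yields only a short linker-HA peptide and terminates before the SPD-2 sequence. The downstream AxxA changes are never translated as part of a tagged protein. Homozygotes may develop on maternal supplies, but should be sterile or produce dead embryos, while heterozygotes survive on their unedited copy.

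She has therefore made what are effectively null alleles. She should rebuild the N-terminal tag without the stop codon, or place the existing cassette immediately after the last sense codon. After confirming that tagged homozygotes are fertile and show centrosomal HA staining, she can remake the three mutants in that background.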